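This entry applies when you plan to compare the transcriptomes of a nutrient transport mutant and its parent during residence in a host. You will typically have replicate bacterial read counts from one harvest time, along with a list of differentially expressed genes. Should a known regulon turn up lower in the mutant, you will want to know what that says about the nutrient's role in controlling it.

1. Equip both strains with an unrelated inducible reporter. Such mutants can lose induction broadly despite normal ribosomal and stringent-response transcripts.
2. Verify induction in culture, to exclude a faulty construct.
3. Induce within the host early, for a baseline, and separately at harvest time, to test the state you sequenced.
4. Compare responding fractions with vehicle and time-matched parent. Troubleshoot if the parent fails or the mutant never responds.
5. Treat a response lost only by the mutant as a general defect. Explore specific regulation when both remain responsive.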